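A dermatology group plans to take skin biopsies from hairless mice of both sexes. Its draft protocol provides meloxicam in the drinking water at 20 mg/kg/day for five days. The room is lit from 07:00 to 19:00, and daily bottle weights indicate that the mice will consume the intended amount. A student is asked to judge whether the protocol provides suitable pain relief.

1. Compare the drug's half-life with the daily lull in drinking. What remains at 13:00 and 19:00?

Mice drink little while the lights are on, and they clear meloxicam with a half-life near 2.3 hours. Assuming no intake after 07:00, 0.5^(hours ÷ 2.3) gives 16% and 3%. Plasma is therefore likely to drop beneath the estimated therapeutic range, however good the bottle weights look.

2. Should the group raise the concentration?

No. Doubling the level buys only 2.3 more hours, and the drafted course can already cause gut damage and serious illness, most notably in females. The group should switch drug or route with veterinary advice. Carprofen is a reasonable candidate, with additional cover for the biopsy itself.

3. What remains uncertain, and how should a replacement be checked?

Hairless strains may differ, the therapeutic range derives from other species, and relief may outlast plasma levels. In each sex, measure plasma at 07:00 and 19:00 near the start and finish, examine gastric and small-intestinal histology, and score pain alongside treated, unbiopsied controls.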